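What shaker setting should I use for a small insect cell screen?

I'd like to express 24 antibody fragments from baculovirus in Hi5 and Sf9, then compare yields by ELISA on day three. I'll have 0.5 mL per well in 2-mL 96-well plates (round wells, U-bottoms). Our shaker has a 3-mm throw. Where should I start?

Most people would find the gentlest speed that grows uninfected Sf9 nicely and use it for everything. That can mislead you, because Sf9 swell once infected, and bigger cells sink faster. With your plates and throw, both they and Hi5 can settle below 1,200 rpm. Going gentler risks sluggish Hi5 growth and inconsistent Sf9 yields, and any lower setting would need testing on Hi5 and infected Sf9 first.

Both lines grow and express at 1,200 rpm in your volume. Start there, and don't turn it down when you add virus.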